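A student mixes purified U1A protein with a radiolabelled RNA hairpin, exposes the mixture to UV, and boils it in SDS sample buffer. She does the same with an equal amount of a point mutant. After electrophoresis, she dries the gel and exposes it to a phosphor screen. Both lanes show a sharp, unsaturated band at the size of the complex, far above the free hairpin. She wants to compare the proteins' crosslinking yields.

**When can a membrane inflate apparent crosslinking?**

It can do so when samples are transferred to nitrocellulose before their RNA is imaged. Depending on the product, some non-crosslinked RNA stays on the membrane and adds signal.

**Could that be happening here?**

No. She imaged the dried gel itself, so there was no membrane to retain RNA, and the free hairpin ran well clear of the complex.

**How should she calculate the yields?**

She should subtract local background, divide each complex band by the total signal in its lane, and compare mutant with wild type across replicates as usual.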